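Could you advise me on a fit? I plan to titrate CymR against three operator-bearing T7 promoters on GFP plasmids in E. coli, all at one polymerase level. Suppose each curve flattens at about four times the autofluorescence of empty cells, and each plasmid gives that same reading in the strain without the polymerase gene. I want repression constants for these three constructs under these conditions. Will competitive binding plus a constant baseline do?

A hasty reading would blame those plateaus on T7 polymerase escaping repression. That does happen in E. coli, and calls for an extra term proportional to drive, meaning polymerase level over the core's activation constant. Its signature, however, is a plateau above the no-polymerase control. Yours would equal that control, so whatever produces the baseline, it is not T7 transcription. The conclusion covers only the drives you test, which is all you need. Set each construct's background to its polymerase-free reading, and fit your ordinary competitive-binding model.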